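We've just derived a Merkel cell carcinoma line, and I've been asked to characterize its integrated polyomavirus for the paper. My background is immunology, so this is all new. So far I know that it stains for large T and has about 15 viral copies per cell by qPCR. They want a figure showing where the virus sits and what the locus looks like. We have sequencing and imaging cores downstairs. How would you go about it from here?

I'd ask the sequencing core for Oxford Nanopore whole-genome sequencing at about 30x, usually one PromethION flow cell. Merkel cell polyomavirus typically integrates at one site, often as tandem copies amplified together with neighboring host DNA, and long reads give you both the position and the arrangement.

Give them around five million cells for high molecular weight extraction, and ask for a read N50 of at least 30 kb. If you extract it yourself, use wide-bore tips and don't vortex. Have their analyst align to the human genome with the virus added as an extra chromosome, pull out reads containing both, and reconstruct the locus using those and the local copy number. Your 15 copies could span 80 kb or much more, so label the structure as a model if no read crosses it all.

Confirm each host-virus junction by PCR and Sanger sequencing, including the original tumor if available, which ties the line to the patient's cancer. Check copy number by ddPCR on restriction-digested DNA. Also look for the mutation or deletion truncating large T while sparing its Rb-binding motif, because reviewers will expect this hallmark and staining doesn't establish it. A western should show the shortened protein, with MKL-1 as a positive control.

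For the figure, show the chromosomal position, a coverage plot with nearby genes, a diagram of the repeat with the truncation marked, and the junction traces. Metaphase FISH with viral and neighboring BAC probes is optional, and most useful if sequencing suggests several sites or a translocation.

If money is tight or the DNA is fragmented, viral hybrid capture with short reads will give you the junctions and viral sequence, even from fixed tumor, but less of the structure. Either way, freeze early-passage vials and get an STR profile now.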